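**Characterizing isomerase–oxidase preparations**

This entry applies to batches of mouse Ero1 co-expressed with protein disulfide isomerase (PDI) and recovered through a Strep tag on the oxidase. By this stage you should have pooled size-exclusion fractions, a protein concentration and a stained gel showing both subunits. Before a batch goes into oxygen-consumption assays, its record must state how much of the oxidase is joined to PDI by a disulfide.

Always judge the nonreducing gel against the subunit ratio and a resolving-cysteine mutant. Blocking the folded complex with N-ethylmaleimide (NEM) can miss most of the linkage, apparently because PDI's buried resolving cysteine stays unblocked and attacks the bond on unfolding.

1. Determine the molar ratio of the pooled subunits on a reducing gel. This measures association whether or not the bond survives handling.
2. Add NEM to 20 mM for 10 minutes at room temperature, then add nonreducing SDS buffer and hold at 95°C for 5 minutes. Load an equal amount of reduced sample alongside. Apparent linkage is 1 − (nonreduced Ero1 monomer signal ÷ reduced Ero1 monomer signal). Suspect bond loss if this is far below the associated fraction, even when more NEM or time makes no difference.
3. Replace the resolving cysteine with alanine and process that complex in parallel. This is the most informative control, because a large rise implicates that thiol. Begin with the counterpart of human Cys400. Should oxidase folding suffer, supply a second isomerase that does not co-purify.
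4. Test the two active sites individually, and require wild-type mobility of the adduct. Altering the wrong site can capture a non-native species.
5. Mutate the proposed linking cysteine of Ero1. A stable oxidase that no longer brings down PDI suggests that association depends on the disulfide.
6. Enter the wild-type result as "at least," beside the ratio and the mutant result. The mutant can preserve a normally transient bond, so it does not give exact wild-type occupancy.

Without a mutant, try an acid quench followed by denaturing alkylation, or add SDS buffer containing 50 mM NEM and heat at once. Neither is known to be quantitative here, so low values cannot prove noncovalent binding. Apply no fixed correction factor, since the evidence is narrow and burial has not been shown structurally.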